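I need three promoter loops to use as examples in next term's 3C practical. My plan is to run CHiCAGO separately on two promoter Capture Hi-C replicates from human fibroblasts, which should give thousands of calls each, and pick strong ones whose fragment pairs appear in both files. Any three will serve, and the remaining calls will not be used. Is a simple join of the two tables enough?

A join would worry me if I were estimating reproducibility or building a catalogue. Good replicates often call loops a fragment or two apart, and demanding identical pairs throws those away. The loss varies between labs, so for those jobs I would check nearby matches against shuffled calls in my own data.

But I only need three examples, and missing other loops costs me nothing. Even if only about a fifth of the calls match, I will have plenty. I'll join on bait and fragment IDs and choose three strong ones.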